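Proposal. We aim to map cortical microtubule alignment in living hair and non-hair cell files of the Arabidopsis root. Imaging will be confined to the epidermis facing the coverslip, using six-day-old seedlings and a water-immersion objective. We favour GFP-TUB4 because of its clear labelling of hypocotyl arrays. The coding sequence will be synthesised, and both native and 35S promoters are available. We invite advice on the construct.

Review. Loss of resolution with depth often troubles root imaging, but you avoid it by staying in the outermost layer.

Look instead at the justification for the marker, which is borrowed from a different organ. To report on a filament, a tagged protein must be both made and incorporated. The promoter provides for the first, but the second depends on how the cells in question handle that protein, and may not carry over between tissues.

With the wild-type TUB4 sequence, it does not carry over. You would reproduce the attractive hypocotyl images and find the root signal dispersed through the cytosol, leaving no alignment to map. It would be tempting to blame weak expression and turn to 35S, but that reduces seedling growth and survival.

Order the full-length coding sequence with alanine replacing threonine at position 166, counted from the initiator methionine of tubulin rather than GFP. This change strongly promotes incorporation in roots. The kinase NEK6 phosphorylates the site in vitro, so escape from phosphorylation is the probable explanation, though it is unproven in plants.

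Place GFP at the N-terminus and use about 1.5 kb of the native promoter. Such lines are described as growing normally, but check root skewing and cell-file twisting against untransformed seedlings. From about ten independent T166A lines, keep those with sharp filaments and little background in both types of cell file.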